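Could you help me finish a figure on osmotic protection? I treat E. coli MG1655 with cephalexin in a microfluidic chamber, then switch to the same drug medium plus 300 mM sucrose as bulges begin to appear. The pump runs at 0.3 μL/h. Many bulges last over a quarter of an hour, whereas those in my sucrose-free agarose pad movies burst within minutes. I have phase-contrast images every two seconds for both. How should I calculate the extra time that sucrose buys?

You need one more condition first. Your groups differ in flow as well as sucrose, and even gentle perfusion can lengthen bulge lifetimes. Membrane tension is pR/2, where p is turgor pressure and R is bulge radius, so growth drives a bulge toward rupture. Flow can detach it, after which it persists without growing. A comparison with pads would credit that time to sucrose.

1. Run a flow-only control with the same chamber, cephalexin dose, 0.3 μL/h flow and medium switch, omitting only sucrose. Measure the sucrose effect against this.
2. Keep your two-second interval, and film long enough to capture persistent bulges.
3. Start timing when the fitted radius exceeds a fixed, resolvable threshold, such as 0.2 μm. In cells with several bulges, time the first to rupture.
4. Follow each bulge and score detachment when a gap opens or it moves independently. Inspect any that stop growing. After separation, record the fates of bulge and body individually.
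5. Stop at rupture and take the radius from the preceding frame. Tally events shorter than your two-second frame separately. Censor bulges that leave view or outlast the movie.
6. Report each condition's detached fraction, and show lifetimes with and without those bulges. Analyze detachment as a competing outcome. Simply deleting these cases biases the answer, because long-lived bulges have more chances to detach.
7. Use bootstrap intervals and distribution-free comparisons, since lifetimes are roughly exponential.

Then plot radius against time for your longest survivors. A plateau after separation implicates detachment. If attached bulges in the flow-only control also outlast those on pads, look for other platform differences and repeat with flow reduced or stopped.

Evidence for the flow effect is limited, and detachment's share of it is unknown. These scoring rules are precautions, so rely on the control to show what happens in your chamber.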